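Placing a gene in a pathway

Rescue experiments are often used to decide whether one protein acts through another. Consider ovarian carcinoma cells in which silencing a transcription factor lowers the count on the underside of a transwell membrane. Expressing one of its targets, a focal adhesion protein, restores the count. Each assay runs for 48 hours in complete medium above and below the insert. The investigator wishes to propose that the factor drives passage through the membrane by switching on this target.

The model requires that silencing really reduced passage and that rescue restored it. Underside counts cannot establish either point. In prolonged assays with serum in the upper chamber, cells may traverse the membrane and then drop away. An adhesion protein could produce the entire apparent rescue by keeping them attached. The lower well must therefore be counted as well.

1. Prepare control, silenced, and rescued cells in identical serum conditions, allowing separate wells for 24, 48, and 72 hours.
2. Withdraw each insert without jarring it, and score the underside.
3. Recover the lower medium, centrifuge it, and count viable cells.
4. Treat the floor with 70% ethanol to fix it, and wash gently twice in PBS. Score about eight random fields at 100×, or image the full surface when cells are few or unevenly spread.
5. Obtain each surface total from mean cells per field × (surface area/field area). A 24-well floor measures about 1.9 cm², nearly six times the 0.33 cm² of a 6.5 mm membrane, so unscaled counts must never be added.
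6. Record underside cells as U and floor plus floating cells as D. Estimate passage as U + D and the fraction overlooked by staining as D/(U + D).

The proposed pathway gains support if U + D falls with silencing and recovers with rescue. If the sum stays constant while cells shift between U and D, the results point to control of anchoring. Conversely, a rise in D can reveal an effect where U shows none. Membrane counts suffice when D is negligible in all three groups.

Detachment has been characterized in few cell lines, so its extent must be measured in each system. Since a transcription factor may also alter growth or survival, assess viability and repeat with mitomycin C titrated to arrest division without toxicity. Confirm any effect on motility independently, for example by wound closure, before drawing the pathway.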